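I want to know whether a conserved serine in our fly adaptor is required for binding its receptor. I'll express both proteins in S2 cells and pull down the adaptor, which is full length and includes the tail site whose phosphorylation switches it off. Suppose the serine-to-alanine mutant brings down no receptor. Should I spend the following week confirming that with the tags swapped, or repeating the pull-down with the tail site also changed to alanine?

I'll mutate the tail, since swapping tags would reproduce an indirect loss too. Human GEF-H1 S399A, overexpressed in HEK293T cells, loses IKKε binding at least partly through increased inhibitory S886 phosphorylation, and adding S886A restores binding. My adaptor might behave similarly.

I'll run wild type, both singles and the double together, blotting precipitates for adaptor, receptor and tail phosphorylation. Per unit of adaptor, I'll compare singles with wild type and the double with the tail mutant. If any binding returns, I'll call the serine nonessential, though possibly a contributor.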